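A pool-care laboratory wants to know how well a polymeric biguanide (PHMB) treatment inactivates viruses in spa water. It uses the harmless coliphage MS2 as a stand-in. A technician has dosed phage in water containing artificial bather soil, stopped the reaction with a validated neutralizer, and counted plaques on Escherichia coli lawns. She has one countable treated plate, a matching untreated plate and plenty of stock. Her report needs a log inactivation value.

Start with what makes a plaque. A free phage makes one, and so does a cluster of infectious phages. If a fraction s survives, in clusters averaging m infectious particles, the titer becomes T = T₀s/m. Therefore:

log₁₀(T₀/T) = −log₁₀s + log₁₀m.

Only the first term on the right is kill. PHMB can clump intact phages, and clusters of 100 would add two false logs. Neutralizer validation cannot reveal this, because its phage never meets active PHMB.

One plate cannot separate s from m. However, s cannot increase with time or depend on later dilution, whereas m can change as clusters form and separate. That difference supplies the test.

1. Expose at least 10⁷ plaque-forming units (PFU) per mL to several doses, including the label dose, with soil and a water control. Run three independent trials.
2. Sample before dosing and at 2, 10, 20 and 30 minutes, diluting immediately 50-fold into neutralizer. Keep mixing and holding identical.
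3. Plate successive tenfold dilutions beyond the first expected blank.
4. For each, calculate T = plaques × 50 ÷ (mL plated × dilution).
5. Compare neighbors. At equal volumes, independent particles divide N total plaques in a 10:1 ratio. The more dilute plate should hold N/11, with binomial standard deviation √(N × 1/11 × 10/11), or 0.29√N.
6. Compare times. No rebound should exceed the control's scatter.

If either comparison repeatedly fails, do not average. Report inactivation as not quantifiable, with aggregation suspected. Since m is at least one, the highest well-supported titer at or after the contact time gives minimum survival.

If both pass, report log₁₀(T₀/T) as a reduction in PFU, because a constant m escapes both checks. Evidence for clumping is qualitative and the bias is unmeasured, so seek electron microscopy of treated and untreated MS2. Intact clusters suggest aggregation, while broken capsids show destruction.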